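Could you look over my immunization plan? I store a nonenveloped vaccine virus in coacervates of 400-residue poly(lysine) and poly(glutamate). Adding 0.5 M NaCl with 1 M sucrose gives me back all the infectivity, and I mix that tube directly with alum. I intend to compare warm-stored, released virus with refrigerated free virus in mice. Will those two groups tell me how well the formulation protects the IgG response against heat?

Mixing that tube directly with alum means both polypeptides enter the injection. Expect them to interfere, possibly by masking epitopes or competing for alum. Your released virus will probably raise less IgG even unheated and fully infectious, so your two groups would confuse that loss with heat damage. The evidence is slim, and you will need your own estimate of its size.

Begin with an unheated pilot. Give one group free virus in buffer, add release solution for a second, add polypeptides as well for a third, and give released virus to a fourth. Hold capsid and alum doses constant, and include a polypeptide-only group. If possible, repeat without alum, since a remaining deficit argues against alum interference alone.

At the bench, look for leftover droplets, compare antibody binding at equal capsid concentration, and measure alum adsorption against an alum-free blank.

Then titrate the sera on native virus and report the released-to-free geometric mean titer ratio with its confidence interval. When you move on to heating, keep an unheated released group as your baseline.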